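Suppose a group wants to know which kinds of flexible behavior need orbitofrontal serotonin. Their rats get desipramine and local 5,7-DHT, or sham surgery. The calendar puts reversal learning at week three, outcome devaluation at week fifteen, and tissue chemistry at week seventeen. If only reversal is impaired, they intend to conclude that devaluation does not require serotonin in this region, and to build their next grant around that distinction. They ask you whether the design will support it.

Ask yourselves how much serotonin those rats will have during each task. At week three, plan on about a fifth of normal. At week fifteen, plan on essentially all of it. The raphe neurons largely survive a cortical infusion, and their axons probably grow back. Medial prefrontal cortex recovers only partway, but orbitofrontal cortex can recover completely in about three months. Intact devaluation might simply mean that serotonin had returned.

So move devaluation forward, using different rats if necessary, until both tasks fall at the same early interval. Then prepare another set of lesioned and sham animals in exactly the same way, and take their brains as testing begins. Your power calculation for the chemistry belongs there. Divide the SD by the expected deficit, square it, multiply by sixteen and add one. That is roughly the number per group for 80% power at a two-sided 5% level.

Normal chemistry at week seventeen would not undermine an early impairment. We have no detailed recovery curve, however, so if testing stretches on, collect another set when it ends.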